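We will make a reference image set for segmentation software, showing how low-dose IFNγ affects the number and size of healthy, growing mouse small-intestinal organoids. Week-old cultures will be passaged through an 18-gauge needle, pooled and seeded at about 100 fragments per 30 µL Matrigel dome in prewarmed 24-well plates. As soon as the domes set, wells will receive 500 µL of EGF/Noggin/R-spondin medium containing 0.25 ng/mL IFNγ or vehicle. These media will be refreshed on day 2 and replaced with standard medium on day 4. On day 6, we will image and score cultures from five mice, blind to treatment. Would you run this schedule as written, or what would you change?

It helps to picture what a fragment goes through. It leaves the needle as a torn piece of epithelium, and it spends roughly the first day sealing into a small cyst before it starts to bud. Some fragments fail even in good medium. Pooling spreads this damage evenly between treatments, and prewarmed plates help the domes set before fragments sink, so neither step should bias your comparison.

Next comes the medium, which contains no added Wnt. R-spondin only amplifies the Wnt that a fragment supplies itself, mostly from its few Paneth cells. IFNγ can deplete those cells and injure stem cells directly, and on your schedule it arrives while the fragment is still repairing itself. The dose is low, so many fragments may cope. However, the day 2 feed extends exposure to four days, and a small fragment has little in reserve.

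Removing the cytokine on day 4 leaves a trace in the dome, but 500 µL of fresh medium dilutes that well. Survivors then have two days to grow, while fragments that died remain as debris and never enter the size measurements. Your day 6 images could therefore mostly record which fragments survived passaging under stress, with too few healthy treated organoids for a useful reference set. Five mice and blind scoring make the comparison trustworthy, but they cannot replace those missing objects.

Letting the fragments recover first means that IFNγ meets organoids that are already sealed and growing, which is the population you want to describe. Expect a smaller difference in number, because that is largely settled during establishment.

I would change the timing. Give every well standard medium until day 2, apply 0.25 ng/mL IFNγ or vehicle from day 2 to day 4, then return to standard medium and image on day 6. Heavy loss of fresh fragments is a risk rather than a certainty at this dose, but I am moderately confident that the later, shorter exposure suits your purpose better.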